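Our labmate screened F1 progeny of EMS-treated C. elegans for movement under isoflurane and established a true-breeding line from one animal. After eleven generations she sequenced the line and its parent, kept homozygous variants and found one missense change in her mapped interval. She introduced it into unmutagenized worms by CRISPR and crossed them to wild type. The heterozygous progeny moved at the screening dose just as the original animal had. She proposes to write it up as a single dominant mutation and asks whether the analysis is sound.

Her analysis is sound. Sequencing a late line can mislead when an F1 founder owed its phenotype to two recessive loss-of-function mutations, each heterozygous. Selection may then fix one that suffices when homozygous while a partner in an essential gene disappears. That possibility calls for sequencing the earliest stock and keeping heterozygous calls, even if the line breeds true and one gene rescues it. Its signature is that the recovered allele, alone and in one copy, fails the original selection.

Here the recreated allele, in one copy and in a clean background, reproduces the founder's behavior at the screening dose. The founder is explained, and no partner search is needed. She can finish in the usual way.

1. She should document the comparison with the parent, the homozygous filter and the mapping. That filter was appropriate for a causal allele that had become fixed in the line.

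2. She should report sequence confirmation of the edit and explain how she distinguished cross progeny from self progeny, as for any dominance test.

3. She should present wild type, edited heterozygotes, edited homozygotes and the isolated line together, scored blind at the same anesthetic concentration and temperature. Comparing one copy with two will show whether dominance is complete or partial.

4. She should keep the claim of dominance separate from any claim about mechanism. A dominant missense allele may increase activity, interfere with the normal product or leave too little functional protein. If mechanism matters to the paper, she can compare it with a heterozygous null and vary the dose of the wild-type gene.

5. She should freeze the isolated and edited strains, assign allele names and confirm that a test thaw recovers each one.

She can then report a single dominant mutation as the cause, with the edited heterozygote as her central evidence.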